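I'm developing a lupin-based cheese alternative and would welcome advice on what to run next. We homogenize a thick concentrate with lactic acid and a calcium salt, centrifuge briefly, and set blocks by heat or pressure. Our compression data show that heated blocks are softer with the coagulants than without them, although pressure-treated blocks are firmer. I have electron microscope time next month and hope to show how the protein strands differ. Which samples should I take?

Choose them after you establish whether the strands need explaining. Your coagulants may gel the mix just enough to retain air through centrifugation. Because heat enlarges bubbles and pressure makes them smaller, the soft blocks may simply contain bigger holes, which a micrograph could easily miss.

1. Halve blocks from every recipe and process, and photograph them beside a ruler.
2. Obtain each gel's storage modulus at a single frequency, within its linear strain range, on a roughened plate. This is generally less sensitive to holes than crushing is.
3. Set both beside your hardness values. An unchanged modulus in a softer, more open block suggests defects. A reduced modulus in a softer block without holes suggests a weaker network, making that block and its control good candidates for microscopy.
4. Where holes differ, make a batch that is degassed before the coagulants are gently stirred in, and see whether it becomes less porous and harder.

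The last step is a reasonable but untested control, and lupin may behave differently from starchy pulse concentrates.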